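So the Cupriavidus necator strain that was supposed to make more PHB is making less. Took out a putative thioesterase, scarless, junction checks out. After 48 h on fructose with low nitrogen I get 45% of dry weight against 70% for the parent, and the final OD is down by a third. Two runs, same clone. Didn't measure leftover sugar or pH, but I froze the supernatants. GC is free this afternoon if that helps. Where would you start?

I'd start by thawing the supernatants and measuring pH and residual fructose in both strains. My best guess is that the mutant grows adequately but stores less carbon, perhaps spilling it as acid. If OD roughly tracks dry weight, 100 units of parent contain 30 of non-PHB biomass, while 67 units of mutant contain about 37. Lost polymer could therefore explain the whole OD drop. Check that against your actual dry weights, since granules affect light scattering.

Use an enzymatic kit, DNS assay or HPLC for fructose, and measure ammonium too. Leftover sugar with a pH below about 6 suggests that acidification stalled the culture, so increase buffering or control pH near 6.8. If the sugar is gone, look for excreted products, especially pyruvate, which PHB-impaired strains release. Leftover sugar at normal pH points to slower uptake or synthesis, so extend the run. If ammonium also remains, the mutant has not reached nitrogen limitation.

Use the GC this afternoon only if you have a suitable method ready. Acidified supernatant on a polar acid column will show acetate, but pyruvate and 3-hydroxybutyrate are easier by HPLC or enzyme assay. Repeating the PHB measurement will add little.

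The biggest uncertainty is whether the deletion is responsible, because two runs of one clone cannot exclude a secondary mutation. The effect could well be real, as thioesterases can recycle CoA and clear unwanted acyl-CoAs, but even a scarless deletion can disturb a neighbour's expression.

For the next run, compare the parent, this clone, two independently derived deletions and a complemented mutant, with empty vector controls. Use triplicate baffled flasks filled to 10 to 20%, match the inocula, and sample at 24, 48, 72 and 96 hours. If independent mutants are normal, drop or sequence this clone. If all are low and complementation rescues them, the enzyme supports PHB accumulation and overexpression is worth trying. If all are low without rescue, check the neighbouring transcripts and redesign the deletion.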